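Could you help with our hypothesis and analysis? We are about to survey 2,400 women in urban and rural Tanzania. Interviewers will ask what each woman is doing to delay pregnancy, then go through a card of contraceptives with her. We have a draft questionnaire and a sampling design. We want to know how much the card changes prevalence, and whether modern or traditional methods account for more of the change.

Most people would start by putting withdrawal and periodic abstinence on the card and predicting a mainly traditional gain, since clinic methods seem too memorable to omit. That overlooks a lot. Naming every method can add several points to modern prevalence, sometimes ten or so, and in some places it doubles reported implant and injectable use.

1. Put every method on the card, with a description. Ask each woman about all those she did not volunteer, even if she denied use or already named one. This step matters most.
2. Refer to the past month throughout, and store volunteered and prompted answers separately.
3. Decide now that only withdrawal and periodic abstinence are traditional.
4. Calculate weighted shares for modern only (M), traditional only (T), both (C) and neither, before and after the card.
5. Report the modern gain as ΔM + ΔC. Report the traditional gain both as ΔT, for most-effective-method coding, and as ΔT + ΔC, for any-use coding.
6. Verify that nonuse drops by ΔM + ΔC + ΔT. Cross-tabulate the categories to separate newly found users from those adding a method.

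Your hypothesis should be that modern use gains more percentage points under most-effective-method coding. Under that rule, a pill user who adds withdrawal contributes nothing to traditional prevalence. Under any-use coding she does contribute, and either group may lead. Proportional any-use gains usually favor traditional methods because they start lower, so state your scale.

Results from other groups are mixed, so pilot the card in both your urban and rural areas and inspect each method by site. If implants or injectables jump, compare interviewers and ask for insertion or injection dates, since a prompted yes may be an overreport. Publish your opening question too, because its wording may affect how much remains for the card to find.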